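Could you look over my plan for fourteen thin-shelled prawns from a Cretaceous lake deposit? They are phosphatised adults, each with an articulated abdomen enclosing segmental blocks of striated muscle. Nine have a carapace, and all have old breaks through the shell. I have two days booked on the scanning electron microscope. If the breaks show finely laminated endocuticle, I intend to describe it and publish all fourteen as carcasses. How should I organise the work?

Most people would image the breaks, describe the shell and record these animals as carcasses, and you can do just that.

Trouble arises when lamination is the only reason for calling a prawn a carcass. Moults can retain even the fine inner laminae, as is known from limited evidence in phosphatised adults of one thin-shelled freshwater species. Each of your abdomens, however, encloses muscle. A moulting prawn takes its muscle with it, so none of these can be a shed shell.

I would work in this order.

1. Number and photograph every specimen under visible light, marking the breaks you intend to examine.

2. Take close views of the muscle blocks in position within the segments. These matter most, because they show readers that the tissue belongs to the animal.

3. Image the existing breaks in the electron microscope, using the same abdominal segment wherever possible. Take one view across the whole shell thickness and a closer one of the endocuticle.

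4. Describe the layers, noting the body position and whether the break is oblique. Lamination serves perfectly well for recognising cuticle and describing its structure.

5. While each specimen is in the chamber, take a view of any exposed muscle fibres for your figures.

6. Tabulate muscle, cuticle structure and carapace presence. Keep the five without a carapace in the same category as the others, since a dead prawn can lose its carapace while lying exposed.

You have no need to compare these with known moults, because no assignment depends on the laminae. Even a specimen with poorly preserved layering would keep its status. Use your two days as planned and publish all fourteen as carcasses, citing their body muscle.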